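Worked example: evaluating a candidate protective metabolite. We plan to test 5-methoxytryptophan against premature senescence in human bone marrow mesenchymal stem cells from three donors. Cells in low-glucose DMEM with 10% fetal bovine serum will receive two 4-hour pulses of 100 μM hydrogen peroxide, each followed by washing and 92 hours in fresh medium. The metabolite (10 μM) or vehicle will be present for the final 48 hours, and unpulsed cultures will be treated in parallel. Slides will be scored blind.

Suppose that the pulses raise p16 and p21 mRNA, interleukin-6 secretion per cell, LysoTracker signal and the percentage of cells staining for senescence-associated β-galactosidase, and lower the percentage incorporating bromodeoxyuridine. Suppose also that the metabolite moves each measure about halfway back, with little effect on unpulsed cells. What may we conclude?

We may conclude that 10 μM 5-methoxytryptophan partly suppresses peroxide-induced premature senescence in these mesenchymal stem cell cultures, reducing the measured changes by about half.

The strength of the result lies in agreement among different features of senescence. The p16 and p21 transcripts and bromodeoxyuridine incorporation report cell-cycle arrest, interleukin-6 reports the secretory response, and LysoTracker and β-galactosidase report lysosomal expansion. No one marker is specific, but an effect on a single stain or pathway would hardly move them all together. Expressing interleukin-6 per cell accounts for differences in cell number, and blind scoring protects the microscopy. The small effect on unpulsed cells argues against a general growth stimulus.

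One might wonder whether an indole such as this simply consumes the peroxide, so that treated cells receive a weaker insult. The timing rules that out. The metabolite is first added 44 hours after the second pulse has been washed away, so both groups experience the same exposure. It must act on what happens after the injury.

These are measurements of populations, so they do not tell us whether individual arrested cells resume dividing or whether fewer damaged cells progress to, or persist in, senescence. That is a question of mechanism and leaves the finding intact: given after oxidative stress, the metabolite yields cultures with fewer senescent features and a larger proportion of cells synthesising DNA.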